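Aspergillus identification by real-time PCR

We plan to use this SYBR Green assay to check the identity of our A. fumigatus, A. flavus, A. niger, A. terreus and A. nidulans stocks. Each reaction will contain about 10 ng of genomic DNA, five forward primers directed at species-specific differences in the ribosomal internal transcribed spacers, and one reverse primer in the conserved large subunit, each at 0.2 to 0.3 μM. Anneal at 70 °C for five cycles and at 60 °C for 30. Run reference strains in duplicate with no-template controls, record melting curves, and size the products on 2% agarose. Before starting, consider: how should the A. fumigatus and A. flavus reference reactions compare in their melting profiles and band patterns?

I expect the shared reverse primer to bind both genomes, so specificity rests on the forward primers, and their positions set the product lengths.

Could a forward primer also copy the wrong species? Ribosomal DNA is multicopy, and 10 ng is plenty of template. However, these primers target the variable spacers, where these species differ substantially, and five cycles at 70 °C favour the matched primer. A mismatched one would have to prime efficiently at 60 °C to catch up and give a comparable product. I think a faint extra band is possible but a misidentification unlikely, and the reference reactions would expose it.

I also wonder whether two GC-rich spacer products could melt close together. They could, but the gel provides a separate comparison by length, so I would read both together.

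I therefore expect A. fumigatus and A. flavus each to give one dominant band and a reproducible melting profile, usually one main peak, with band position and melting temperature together distinguishing them. I cannot give the sizes or say which melts higher without the primer sequences. Duplicates should coincide, and no-template controls should show at most a small, low-melting primer-dimer. I would identify each stock by matching both features to its reference.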